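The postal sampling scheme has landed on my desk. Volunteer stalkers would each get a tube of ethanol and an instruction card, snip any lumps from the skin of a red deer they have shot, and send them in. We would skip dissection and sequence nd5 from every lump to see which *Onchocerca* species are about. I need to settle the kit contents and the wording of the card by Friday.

The sequencer can only name what the stalkers put in the tube, so the card matters most. When the skin comes off a red deer, *O. jakutensis* nodules come too, but *O. flexuosa* nodules stay on the carcass. I'm relying on something observed in visibly infected Swiss deer and not quantified by surface, and I'll assume it holds for our animals and our stalkers' knives.

As drafted, the scheme could return hundreds of clean *O. jakutensis* sequences and still tell me nothing about whether *O. flexuosa* is rare. Fortunately, each volunteer will have the carcass hanging right there.

So I need two tubes per deer. The first is for lumps from the inside of the skin, over the lower back and thighs. The second is for lumps in the silvery covering of the muscles, from shoulder blades to rump and over the haunches. Each needs a box for "searched, none found", so that I can interpret an empty tube.

I'll order paired tubes, put both search areas on the card, and calculate species composition from returns with both searches completed.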